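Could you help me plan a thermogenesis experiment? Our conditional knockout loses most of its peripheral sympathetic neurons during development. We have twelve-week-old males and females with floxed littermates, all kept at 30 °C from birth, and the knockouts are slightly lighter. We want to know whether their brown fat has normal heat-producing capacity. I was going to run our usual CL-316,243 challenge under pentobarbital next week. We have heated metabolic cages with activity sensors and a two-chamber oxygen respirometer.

Leave out the pentobarbital. It depresses the heart and lungs, which must supply extra oxygen during thermogenesis, and your knockouts probably cannot compensate. You could see a large deficit despite normal fat, even with equal dosing and saline controls. Support for this is limited to one model, and the circulatory explanation has not been tested directly, so the plan includes an independent tissue check.

1. Keep housing at 30 °C. At 22 °C, controls would recruit brown fat, creating a real difference that a few warm hours cannot erase.
2. Weigh each mouse and place it alone, awake, in a cage at 33 °C. Record about 90 minutes of acclimation.
3. Inject saline to measure its reaction to handling. Let energy expenditure (EE) settle for an interval chosen from pilot traces and used for every group.
4. Give CL at 1 mg/kg subcutaneously and record for about three hours.
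5. Calculate induced EE as the mean over a shared window minus the settled baseline. Start with 40–180 minutes after CL, confirming that both injection spikes are excluded.
6. Fit `induced EE ~ genotype * sex + body mass`. Compare genotypes within each sex, since a deficit may persist in only one, and check whether activity explains any difference.
7. Digest fresh brown fat with collagenase. Measure steady oxygen consumption at baseline and after successive additions of CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM). Run the genotypes side by side, then repeat with chambers swapped.
8. Report basal and basal-normalized rates. Because normalized rates describe responsiveness rather than total capacity, also measure depot mass, UCP1 and respiratory chain proteins.

If the awake knockouts fall short but all the tissue results are normal, look for a cause outside brown fat.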